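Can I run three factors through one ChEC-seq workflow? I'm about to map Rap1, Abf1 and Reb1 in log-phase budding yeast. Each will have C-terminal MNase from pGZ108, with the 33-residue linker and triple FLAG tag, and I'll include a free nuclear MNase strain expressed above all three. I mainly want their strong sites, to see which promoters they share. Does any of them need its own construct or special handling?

One workflow will do. Rap1 would need a different plan if you were cutting the linker down to 8 residues, where experience at the bench says to expect no detectable cleavage. All your fusions keep the standard 33, with which these three factors cut well, so there is nothing to redesign or pretest.

Give the cells 5 minutes in 0.1% digitonin at 30°C, then add 2 mM calcium chloride. Collect a short time course with the free MNase strain alongside, stopping samples in an equal volume of 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS. For strong sites, use about 30–40 seconds, as later samples stand out less from background.

After sequencing the small fragments, scale each base's end count by genome size over mapped fragments and subtract the control, scaled likewise. In 100 bp averages around oriented strong motifs, Rap1 should show a central peak and two flanking ones, while Reb1 cuts mostly upstream. Then call each factor's sites and intersect the promoter lists.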